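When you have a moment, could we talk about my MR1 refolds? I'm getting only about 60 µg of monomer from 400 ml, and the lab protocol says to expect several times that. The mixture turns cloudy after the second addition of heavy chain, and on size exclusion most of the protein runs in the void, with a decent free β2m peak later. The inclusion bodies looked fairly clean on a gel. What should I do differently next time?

Your heavy chain is probably aggregating before it captures ligand, leaving β2m to fold alone. I'd try these in order:

- Use fresh ligand, added before the protein. For 5-OP-RU, use a new 5-A-RU aliquot with methylglyoxal, since 5-A-RU oxidises readily.
- Halve each heavy chain addition, dripping it into well-stirred buffer at 4°C, with 8 to 12 hours between additions to limit unfolded protein.
- Check the buffer has 0.4 M arginine, fresh glutathione and a pH of 8 to 8.5 when cold.
- Fully reduce and spin the solubilised inclusion bodies, since gels hide aggregates.

Compare 50 ml refolds using your current method, fresh ligand, slower additions and stable Ac-6-FP. If only Ac-6-FP works, suspect your ligand stock. If all fail, borrow proven inclusion bodies.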